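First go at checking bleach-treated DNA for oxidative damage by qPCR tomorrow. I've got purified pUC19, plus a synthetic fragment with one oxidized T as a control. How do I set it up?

Compare equal amounts of treated and untreated pUC19, looking for a later Ct as lesions block the polymerase. Use a long amplicon of about 1 kb to detect damage and a short one of 80 to 100 bp to normalize input. If you can, linearize the plasmid outside both first, since nicking supercoiled DNA can improve amplification.

Treat about 10 ng/µL DNA in phosphate buffer at pH 7.4 with freshly diluted hypochlorite at 0, 1, 10, 100 and 1,000 µM for 15 minutes. Household bleach is roughly 0.7 to 1 M. Avoid Tris, which consumes it. Quench every tube, including the untreated one, with excess thiosulfate or methionine, then column purify.

Run about 1 to 10 pg per well in triplicate with a non-proofreading Taq SYBR mix, allowing at least a minute of extension for the long product. Include water blanks and an untreated dilution series to check efficiency. Subtract the short amplicon's Ct shift from the long one's. Near 100% efficiency, each remaining cycle means about 0.7 blocking lesions per strand.

Your synthetic fragment needs its own primers and an undamaged twin for comparison. Check what it contains: thymine glycol is a substantial but leaky block to Taq, some other oxidized thymines barely block it, and an intact complementary strand limits the delay to about one cycle. Flanking primers should do for tomorrow. If it's thymine glycol and you need a wider gap, try a primer that covers the lesion and ends one base past it, where distorted pairing probably hinders extension.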